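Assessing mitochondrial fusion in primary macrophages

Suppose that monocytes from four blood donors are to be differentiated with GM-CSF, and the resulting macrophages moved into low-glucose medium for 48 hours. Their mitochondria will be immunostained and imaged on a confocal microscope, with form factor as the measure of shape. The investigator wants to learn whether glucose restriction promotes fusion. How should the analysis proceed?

Begin with the control cells. Mitochondria in these macrophages look like dots, and their form factor, perimeter²/(4π × area), lies near the circular minimum of 1. From that baseline, an increase does not establish fusion. A rod with a length three times its width scores about 1.5, but so does a round body touching a bud one quarter its diameter. Neighbors too close to resolve also raise the value.

The essential comparison is therefore of size and raw shape. Measure object length and area against each donor's same-day controls, and inspect high-scoring objects without knowing their treatment. Elongation is favored by longer, smooth tubules, and fission by small budded or dumbbell forms amid smaller fragments. Clumps that divide at a different threshold suggest optical merging, though narrow bud necks may divide too. Where the images leave the matter open, try live imaging or electron microscopy at the same time point.

Describe a higher score as reduced circularity, and go on to claim elongation only when the lengths and outlines agree.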